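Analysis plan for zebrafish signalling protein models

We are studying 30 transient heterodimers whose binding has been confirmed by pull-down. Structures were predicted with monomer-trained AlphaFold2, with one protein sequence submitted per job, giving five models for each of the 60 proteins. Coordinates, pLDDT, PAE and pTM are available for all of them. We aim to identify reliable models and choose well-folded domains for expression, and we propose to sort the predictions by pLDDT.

The choice of score depends on whether a docking pose is being judged. When monomer-trained AlphaFold2 models two chains together from unpaired alignments, it can fold both confidently while placing them wrongly. In that setting, interface energy after constrained relaxation tends to identify correct poses better than confidence, although results differ across labs and need checking against known complexes.

Here each job contained one protein. The models have no interface between chains, and our question concerns local folding, which is what pLDDT estimates. We will therefore use confidence as proposed.

For each protein, we will select the model with the highest mean pLDDT and inspect its per-residue profile. Continuous regions above about 70 will be candidate folded domains, with those above 90 considered highly confident. We will use PAE to locate domain boundaries and place construct ends outside secondary structure elements. A low overall mean will not exclude a protein that has a confident domain and long flexible tails. Where experimental structures of homologues exist, we will compare folds and boundaries before ordering constructs.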